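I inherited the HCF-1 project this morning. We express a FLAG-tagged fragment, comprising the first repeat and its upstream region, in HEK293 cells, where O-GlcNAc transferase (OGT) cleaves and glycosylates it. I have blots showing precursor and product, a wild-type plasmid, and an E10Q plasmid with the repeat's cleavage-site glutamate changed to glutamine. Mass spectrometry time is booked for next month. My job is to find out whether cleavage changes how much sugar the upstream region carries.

Comparing the two plasmids is tempting, but E10Q changes more than cleavage. The glutamate normally weakens binding to OGT loaded with UDP-GlcNAc. Without it, OGT still docks, holds tighter and cannot cut, which probably keeps it from working upstream. I would see less sugar and wrongly credit cleavage. I need to stop OGT docking on the repeat, which should be safe because the upstream region recruits it independently.

1. My main uncleavable construct will have alanines in place of threonines 17, 19, 21 and 22 of the repeat, with glutamate 10 intact.

2. I will back it up by deleting the entire repeat. E10Q stays only as a comparison for trapping.

3. Before ordering, I will check tryptic coverage upstream. If this serine- and threonine-rich stretch needs added lysines, they go into every construct, and I must verify that they change neither cleavage nor overall glycosylation.

4. I will blot for loss of cleavage and compare OGT binding with UDP-GlcNAc present. With UDP or no cofactor, I would miss the tighter grip on E10Q.

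5. I will excise the wild-type precursor and product separately and run them by LC-MS/MS beside the mutants. For the same upstream peptide, each glycoform's fraction is its signal divided by the summed signal of all forms, unmodified included.

6. I will read the distributions together. If precursor, product, docking mutant and deletion agree, cleavage has little effect, and a drop in E10Q alone is an artifact. If docking mutant and deletion shift together, I cannot yet separate lost cleavage from lost recruitment.

Tighter binding has been shown in vitro, but trapping in cells is an inference, and the size of the drop is poorly known. I will repeat the transfections independently and judge differences against that scatter.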